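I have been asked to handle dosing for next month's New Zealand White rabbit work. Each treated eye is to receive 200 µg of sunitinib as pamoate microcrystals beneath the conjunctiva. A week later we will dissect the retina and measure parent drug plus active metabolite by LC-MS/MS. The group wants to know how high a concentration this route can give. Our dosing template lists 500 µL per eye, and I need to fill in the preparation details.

The template's volume is what I most need to change. With these crystals in albino rabbits, 500 µL gives about a fifth of the one-week retinal level that 5 µL gives at the same dose. I would be giving up most of the concentration we hope to reach.

Can I fit the dose in? Solids per eye equal dose divided by loading, so at 50% loading I need 400 µg. In 5 µL, that makes 80 mg/mL. Particles loaded at 7% would take about 35 µL at that solids concentration, so I will request the highly loaded material.

For the vehicle I will use saline containing 0.04% polysorbate 80 and 0.5% methylcellulose. The crystals stay dry until the rabbits are ready, because a day in polysorbate can dissolve them or leave them uneven in size.

I will put a 27-gauge needle on a microliter syringe and try a few shots at the bench. Should it clog or dispense erratically, I will dilute a little at a time and stop as soon as the full dose comes out reliably. Then the whole dose goes under the conjunctiva toward the back of the eye. That site works for the retina, though it has not been shown to be better than others.

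Why does the big bleb do worse? Perhaps a depot spread over a wide area gives up more drug to conjunctival blood vessels and lymphatics, but that is an untested explanation. Fluid could also escape back through the puncture. Plenty of drug on a swab of the site would show leakage. A clean swab would count against an immediate leak without proving that vessels are responsible. I do not need to settle this, since a small volume helps under either account.

My report will claim only day-7 levels, as the effects on total exposure, efficacy and tolerability remain unsettled. I am replacing 500 µL with 5 µL on the dosing sheet.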